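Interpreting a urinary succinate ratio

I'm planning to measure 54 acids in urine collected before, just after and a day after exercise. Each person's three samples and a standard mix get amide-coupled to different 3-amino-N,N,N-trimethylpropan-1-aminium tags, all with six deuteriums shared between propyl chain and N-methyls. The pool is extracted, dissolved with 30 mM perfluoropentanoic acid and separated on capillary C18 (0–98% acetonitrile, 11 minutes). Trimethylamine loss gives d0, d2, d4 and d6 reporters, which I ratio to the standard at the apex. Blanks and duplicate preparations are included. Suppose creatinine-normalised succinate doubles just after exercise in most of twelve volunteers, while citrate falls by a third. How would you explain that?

Before we reach for physiology, let's ask whether the tags could create these ratios. Deuterated compounds often elute slightly early on C18, and if our four versions separated, an apex reading would favour one channel. But each tag carries six deuteriums, so only their position differs, and all sit close to a permanent charge or polar amide, where they contribute little to hydrophobic retention. For a twofold error, we would need a shift comparable to half the peak width or more. We expect a small fraction of that, even with multiple tags on these acids. Overlaying the reporter traces would confirm it using data we already have.

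Then we have the denominator. Exercise changes creatinine excretion, which could move normalised values by tens of percent. However, that moves all acids in the same direction, and succinate relative to citrate has risen threefold regardless of creatinine. It could affect the exact size of the citrate fall, which we can judge against the other 52 acids, but it cannot produce the divergence.

So we can read this as a real metabolic and renal response. Hard-working muscle accumulates succinate and releases it, helped by intracellular acidification, which favours export of its monoprotonated form. Plasma succinate rises, more is filtered, and more escapes into urine. Meanwhile, the transient acidosis makes the proximal tubule reclaim more citrate, because lower luminal pH favours the divalent form carried by NaDC1 and the cells metabolise citrate faster. The two acids can therefore move oppositely without implying a block in the citric acid cycle. Urine alone won't prove the tissue source, but we would expect raised lactate and lower urine pH in the same samples, with both acids returning towards baseline the next day.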